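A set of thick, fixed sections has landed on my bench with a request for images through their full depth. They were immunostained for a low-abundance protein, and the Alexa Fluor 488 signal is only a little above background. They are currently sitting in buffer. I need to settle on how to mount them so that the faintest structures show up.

Transparency alone won't be enough. Ordinary RIMS would clear these, but its heavy iohexol load would also darken my xanthene label. Lowering that concentration should preserve more fluorescence, provided I replace the lost refractive index.

That points me to OPTIClear, with iohexol down to 32%, supported by 25% 2,2'-thiodiethanol and 20% N-methylglucamine (w/v, pH 7-8). I'll equilibrate at 37 °C for six hours and use the same liquid for mounting. The rescue will be partial, and I can't predict its size, so I'll measure background-subtracted surface brightness on one spare section, first in buffer and then in medium.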